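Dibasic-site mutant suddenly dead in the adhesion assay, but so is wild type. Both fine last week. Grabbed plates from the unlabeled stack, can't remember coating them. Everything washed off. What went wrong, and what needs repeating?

The plates were most likely uncoated. Wild type failed too, so this run says nothing about your mutant.

Repeat the whole comparison on freshly coated plates, along with anything else that used that stack. Use last week's coating conditions (typically 10 µg/mL matrix protein overnight at 4°C), then block with 1% heat-denatured BSA. Include BSA-only wells and wild type on a suspect plate, and look at the cells before washing.

If only the fresh plate works, you have your answer. If both fail, check that the buffer contains calcium and magnesium with no EDTA carryover, then check viability and overtrypsinization, and try a fresh aliquot of coating protein. Cells that spread and then lift suggest harsh washing.

Last week's results stand. Label and date the plate bases as you coat them.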